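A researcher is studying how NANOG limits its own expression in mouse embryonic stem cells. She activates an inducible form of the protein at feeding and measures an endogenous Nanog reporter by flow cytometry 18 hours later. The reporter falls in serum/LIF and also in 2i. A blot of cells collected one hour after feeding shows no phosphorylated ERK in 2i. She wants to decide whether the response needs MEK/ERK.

**1. The usual reading is that a response surviving 2i is ERK-independent, but 2i may not keep ERK off. Why does her blot fail to settle this?**

It samples only the beginning of the assay. Phosphorylated ERK (pERK) stays undetectable for about 4 hours in fresh 2i, then reappears from roughly 8 hours despite the MEK inhibitor PD0325901. The GSK3 inhibitor CHIR99021 causes this by an unresolved mechanism, even without NANOG induction. Her cells may have had active ERK for more than half the experiment.

**2. What should she do instead?**

Her main test should be 1 µM PD alone in serum/LIF, where suppression is expected to last 24 hours. She should compare this with no inhibitor, 3 µM CHIR, and both drugs, plus serum-free 2i if she normally uses it. Cells need at least two passages to adapt.

Experience differs among laboratories, so she must establish the timing in her own line. She should blot pERK and total ERK at 1, 4, 8, 12, 16, and 24 hours after feeding, running PD and 2i samples on the same membrane. If the signal returns, she should vary each inhibitor while fixing the other to find doses that hold it down.

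Every medium needs paired induced and uninduced cultures, because baselines differ. Repression is 1 − (induced/uninduced), calculated from background-subtracted reporter medians in three or more biological replicates. She should also verify induction, since weakly inducing clones and Nanog-low cells show little repression anyway.

**3. How should she interpret the outcome?**

Repression that disappears with PD alone and persists where pERK recovers indicates dependence, which is the expected result for Nanog autorepression. She can confirm it without CHIR by using 2 µM SU5402 or deleting Fgf4 or Fgfr2. Independence is justified only if repression survives suppression documented across all 18 hours. To show directly that residual ERK explains her original result, she should keep CHIR, block the rebound with more PD or an ERK inhibitor, and see whether repression is lost.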